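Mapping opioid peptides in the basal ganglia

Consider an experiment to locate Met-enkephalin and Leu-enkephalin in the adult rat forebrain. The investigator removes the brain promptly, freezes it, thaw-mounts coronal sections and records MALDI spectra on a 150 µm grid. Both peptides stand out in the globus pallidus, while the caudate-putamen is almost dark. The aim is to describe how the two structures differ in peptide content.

Such images arise when peptidases consume peptides after death, erasing some regions more completely than others. Freezing halts these enzymes only temporarily, so darkness does not establish absence.

For a faithful map, inactivate them first. Within one minute of decapitation, start heating a fresh, whole brain at 95 °C in the evacuated holder of a conductive stabilizer. Complete the structure-preserving cycle, then freeze the tissue and hold it at −80 °C. Many intact peptides give signals several times stronger, and the minor flattening and voids are acceptable on this grid.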